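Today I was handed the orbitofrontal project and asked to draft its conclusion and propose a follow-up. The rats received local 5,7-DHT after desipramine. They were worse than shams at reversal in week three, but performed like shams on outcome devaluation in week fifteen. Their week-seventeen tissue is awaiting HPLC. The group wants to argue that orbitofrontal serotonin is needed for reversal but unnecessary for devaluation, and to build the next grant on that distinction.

That argument requires serotonin to have still been low in week fifteen, which I cannot assume. Local infusions leave most raphe cell bodies intact, and orbitofrontal serotonin can go from roughly 20% of sham at three weeks to normal by about three months. Devaluation may have been tested in recovered animals.

I therefore expect the pending HPLC to be near sham. That would not undermine the reversal finding, and I will exclude no rats for it. My draft will call devaluation unresolved.

For the follow-up, I will move devaluation to week three and collect a separate, identically infused cohort with its own shams as testing starts. For 80% power at a two-sided alpha of 0.05, I need about 16 × (SD/difference)² + 1 per group. A provisional 35-point SD and an 80-point deficit give five, plus spares. I will compare raw serotonin, noradrenaline and dopamine with shams, including neighboring cortex.

That verifies only the procedure. Since recovery timing is poorly established, I will add a second collection when testing ends to check that depletion lasted.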